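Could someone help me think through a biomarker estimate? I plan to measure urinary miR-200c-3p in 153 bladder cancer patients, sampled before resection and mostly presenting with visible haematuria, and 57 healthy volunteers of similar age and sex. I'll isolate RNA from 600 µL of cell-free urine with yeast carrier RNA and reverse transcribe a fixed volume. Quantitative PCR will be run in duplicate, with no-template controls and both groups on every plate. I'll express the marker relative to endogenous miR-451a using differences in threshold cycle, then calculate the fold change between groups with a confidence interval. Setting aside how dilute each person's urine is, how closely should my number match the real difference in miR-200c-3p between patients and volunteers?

Normalising to an endogenous reference was developed for cells and tissues, where a housekeeping RNA tracks the amount of input. It relies on that reference being unaffected by the condition studied. Here, miR-451a is among the most abundant red-cell microRNAs, and most patients have visible haematuria, whereas healthy urine contains almost no blood.

Removing cells does not solve this, because red cells lyse in the bladder and during handling, releasing protein-bound miR-451a into the supernatant. A mere twofold rise would halve the estimate, and with visible bleeding a rise of tens to thousands of times is plausible, as a rough estimate. The largely epithelial miR-200c-3p will not rise in proportion. Carrier, duplicates and balanced plates cannot correct this bias.

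The calculated fold change equals the true marker change divided by the reference change. For illustration, a true fourfold increase with a hundredfold rise in miR-451a would appear as a 25-fold decrease, possibly with a convincing confidence interval.

The number will therefore probably be far too low and may point in the wrong direction. It would be better to quantify miR-200c-3p per volume with a spike-in, or against references shown to be insensitive to blood, keeping miR-451a as a haemolysis indicator and ideally adding controls with benign haematuria.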